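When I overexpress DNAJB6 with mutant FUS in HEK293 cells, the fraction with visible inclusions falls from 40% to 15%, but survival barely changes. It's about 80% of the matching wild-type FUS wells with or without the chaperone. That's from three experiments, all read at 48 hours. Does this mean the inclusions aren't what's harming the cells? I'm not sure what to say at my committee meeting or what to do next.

Not necessarily. Overexpressed wild-type FUS can itself be toxic, so if DNAJB6 helps both versions, your ratio could hide the rescue. Check their raw survival first. Also, even a rescue proportional to the drop in inclusions would give only about 12 percentage points, which three experiments could miss. Alternatively, soluble FUS or small assemblies may be doing the damage.

Tell your committee: "DNAJB6 reduces visible inclusions without detectably narrowing the survival gap between mutant and wild-type FUS at 48 hours. I'm now testing whether it protects both, and whether aggregation and toxicity are separable." Show the individual experiments and confidence interval.

- Widen the window with a FUS dose series read at 48, 72 and 96 hours, scoring death in transfected cells only. Normalise every condition, including wild-type and vector controls, to reagent-only wells.
- Blot soluble and insoluble FUS to check that aggregation falls without expression changing, including Hsp70-uncoupled DNAJB6 H31Q as a control.
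- If survival still doesn't move, track tagged FUS in live cells to see whether inclusions or diffuse cytoplasmic levels better predict death.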